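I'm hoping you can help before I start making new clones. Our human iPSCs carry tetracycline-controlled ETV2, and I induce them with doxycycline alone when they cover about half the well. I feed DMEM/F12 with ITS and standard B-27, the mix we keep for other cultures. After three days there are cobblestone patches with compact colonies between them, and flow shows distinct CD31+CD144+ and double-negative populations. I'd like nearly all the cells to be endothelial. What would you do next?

Keep the clone for now and remove both supplements. ITS and standard B-27 each supply insulin, which lowers the purity of ETV2-only induction. Those compact colonies are probably unconverted cells. Do not switch to Advanced DMEM/F12, which also contains insulin and tends to do even worse than mTeSR.

You also need a fuller well, since the population shrinks in unsupplemented medium. Put about 2 million single cells into each Matrigel-coated well of a six-well plate, using mTeSR with 10 µM Y-27632. They should be almost confluent 24 hours later. Rinse them, add plain DMEM/F12 with only 1 µg/mL doxycycline, and change it on each of the next two days. Collect with Accutase at 72 hours. You should see cobblestones throughout and more than 95% double-positive cells, with fewer recovered than seeded.

Clones can differ, so try 1, 2 and 3 million per well in three separate runs before judging yours. If you need greater numbers, expand afterward on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.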